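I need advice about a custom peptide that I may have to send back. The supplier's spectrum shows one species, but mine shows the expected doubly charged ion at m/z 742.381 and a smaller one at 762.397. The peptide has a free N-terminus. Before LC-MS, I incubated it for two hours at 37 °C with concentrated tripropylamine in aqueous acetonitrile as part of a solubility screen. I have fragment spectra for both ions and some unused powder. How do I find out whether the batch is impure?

Most people would first repeat the run with a new bottle of base, and blame the supplier if the peak persisted. That test can mislead, because fresh and even distilled tripropylamine can contain propionaldehyde. Your spacing of 20.016 at charge two corresponds to about 40.03 Da, matching the C₃H₄ gained when that aldehyde forms a Schiff base with a peptide amine.

Start with the fragment spectra. If the b ions carry the extra mass and the y ions do not, the change is at the N-terminal end.

Then prepare three samples from the unused powder. Leave the base out of one, and treat the second as before. For the third, add n-propylamine to the base solution at 7–9 mol% of the tripropylamine, and wait 20 minutes at room temperature before introducing peptide. The primary amine captures the aldehyde. Spiking a separate portion with propionaldehyde gives you a positive control.

If only the untreated base produces the peak among those three, keep the batch and adopt the pretreatment. If the peak also appears without base, contact the supplier. Do not clear the reagent by proton NMR, which can miss these traces.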